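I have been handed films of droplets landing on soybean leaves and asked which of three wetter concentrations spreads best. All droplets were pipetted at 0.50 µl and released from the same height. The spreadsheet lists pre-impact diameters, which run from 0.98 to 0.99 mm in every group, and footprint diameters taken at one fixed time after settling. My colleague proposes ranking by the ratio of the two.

These diameters come from tracing each falling droplet's outline, which includes anything inside it. When pipetting traps air in a surfactant solution, the outline swells, and the ratio can undersell a good spreader. Has that happened here? A sphere holding 0.50 µl has a diameter of (6V/π)^(1/3) = 0.985 mm, and every group matches that. My denominators therefore represent the liquid delivered. I will do as my colleague suggests, calculating β = D/D₀ from each droplet's footprint and pre-impact diameters, then ranking the concentrations by mean β with confidence intervals.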